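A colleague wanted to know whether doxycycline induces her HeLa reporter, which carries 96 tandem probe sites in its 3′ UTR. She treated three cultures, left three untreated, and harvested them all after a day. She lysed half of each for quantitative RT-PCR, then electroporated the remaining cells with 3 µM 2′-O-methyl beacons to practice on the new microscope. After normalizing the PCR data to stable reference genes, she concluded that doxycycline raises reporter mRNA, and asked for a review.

Her analysis is appropriate. Micromolar doses of 2′-O-methyl beacons against tandem 3′-UTR sites can raise the target's mRNA and protein in some lines, which matters when expression is measured in cells that have lived with the probe. Her PCR samples, however, were lysed before any beacon was delivered, so the probe cannot have contributed to the increase. This conclusion needs no beacon titration or additional control. She should calculate the fold change from the normalized PCR values as usual, and report it with its uncertainty across the replicate cultures.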